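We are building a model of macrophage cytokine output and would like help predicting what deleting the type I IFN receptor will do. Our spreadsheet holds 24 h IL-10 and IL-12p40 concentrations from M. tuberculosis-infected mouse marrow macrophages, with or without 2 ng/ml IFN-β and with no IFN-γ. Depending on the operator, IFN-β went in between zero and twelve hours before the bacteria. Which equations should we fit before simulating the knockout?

Most people would make interferon drive IL-10, make IL-10 inhibit p40, and set interferon to zero for the knockout. That model gets two directions wrong. Leads of 8–12 h raise p40 despite raising IL-10, whereas leads of 0–2 h lower it. Receptor deletion without IFN-γ also lowers p40, where the model would predict a rise.

First recover each sample's lead time, t. Fit log(treated p40 ÷ matched infected control p40) = f(t), allowing f to change sign. Fit IL-10 separately.

Because operator and schedule are entangled, validate the curve in independent experiments with additions 12, 8, 4, 2 and 0 h before a common infection. Keep washout and harvest identical, include TNF-α and IL-1β, and confirm suppression at zero. The reversal has only limited support, so restrict the model to your dose and cells.

Then give endogenous signaling its own term, calibrated against receptor-deficient and wild-type cultures. Expect the knockout to secrete less p40, TNF-α and IL-10, and more IL-1β. Your addition data alone cannot supply that term.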